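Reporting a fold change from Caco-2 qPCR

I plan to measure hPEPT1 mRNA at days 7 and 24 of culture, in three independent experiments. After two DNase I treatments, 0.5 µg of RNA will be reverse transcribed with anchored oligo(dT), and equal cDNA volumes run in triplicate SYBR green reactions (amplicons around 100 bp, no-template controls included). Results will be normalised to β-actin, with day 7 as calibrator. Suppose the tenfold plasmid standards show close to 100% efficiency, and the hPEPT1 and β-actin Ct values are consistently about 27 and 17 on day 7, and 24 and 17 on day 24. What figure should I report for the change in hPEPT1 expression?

Let's follow an hPEPT1 message from the cell to its Ct. We extract it, treat it twice with DNase and lose some along the way, but we then take 0.5 µg of RNA at both ages, and general losses affect β-actin too. Genomic DNA could travel with it, though after two treatments it is very unlikely to contribute much at these Cts.

Next we prime at the start of the poly(A) tail. Anchoring makes tail length largely irrelevant, but broken messages or incomplete copying can leave upstream sequence behind. If that loss is the same at both ages, it cancels. To fake our result, hPEPT1 recovery would have to differ eightfold between ages while β-actin recovery stayed unchanged, in all three experiments. Nothing here suggests degradation that selective.

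Then we amplify the cDNA. Plasmid standards need not behave exactly like cDNA, but short amplicons and a steady reference give us little reason to suspect differing inhibition. Even at 90% efficiency, three cycles would mean about sevenfold, so the reading would barely change.

Finally we divide by β-actin, which could itself change as Caco-2 cells differentiate. Here we can check that directly, because equal RNA inputs give a Ct of 17 on both days. A real shift would have to be hidden by an equal and opposite change in input or reverse transcription every time, which is unlikely. Normalising to total RNA alone gives us the same answer.

So our ΔCt is 27 − 17 = 10 on day 7 and 24 − 17 = 7 on day 24, giving a ΔΔCt of −3 and a fold change of 2³ = 8. We report an approximately eightfold increase in hPEPT1 mRNA at day 24 relative to day 7, normalised to β-actin, with the spread calculated from the three experiments' ΔΔCt values.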